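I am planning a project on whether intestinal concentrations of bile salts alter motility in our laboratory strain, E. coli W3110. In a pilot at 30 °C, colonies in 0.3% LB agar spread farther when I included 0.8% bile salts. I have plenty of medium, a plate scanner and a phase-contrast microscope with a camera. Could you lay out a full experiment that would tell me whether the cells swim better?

Most people would repeat the pilot with more plates and compare diameters. That would reproduce a possible bias, because bile salts can soften 0.3% agar even at 0.1%. Lower resistance could account for your whole increase, or even conceal slower swimming. The evidence is qualitative and rests on one preparation, so there is no correction factor, and this plan is a set of reasoned precautions.

1. Start with the measurement that deserves most weight. Grow independent cultures with and without bile, and film them in their own broth at 30 °C. Compare motile fraction and speed, which is path length divided by time. Exposure continues, and no gel is involved. Record growth rates too.
2. Pour bile-free plates with 3.0 g agar per litre and bile plates with 3.0, 3.5, 4.0 and 4.5 g per litre. On uninoculated plates at 30 °C, measure how far identical small beads sink in a fixed time. If your bile leaves firmness unchanged, skip the agar adjustment.
3. Select the bile recipe closest to the control in firmness. Never select by halo size, since that would cancel the effect you are seeking.
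4. Inoculate the matched plates and scan them at intervals. Include neighbouring agar concentrations with and without bile, because equally firm gels can have different pores.
5. Separately, grow cells to mid-log phase with and without bile, wash gently, and inoculate identical bile-free plates at once. Measure early. The gels are now equivalent, but the response may disappear after washing, so finding no difference does not settle the question.
6. Plot halo expansion rate against firmness for both media from step 4. A single shared curve means softening could explain the pilot. Separation at comparable firmness supports a biological effect, especially if growth is similar and the films agree.

Until then, describe the pilot as a change in spreading whose cause is unknown.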